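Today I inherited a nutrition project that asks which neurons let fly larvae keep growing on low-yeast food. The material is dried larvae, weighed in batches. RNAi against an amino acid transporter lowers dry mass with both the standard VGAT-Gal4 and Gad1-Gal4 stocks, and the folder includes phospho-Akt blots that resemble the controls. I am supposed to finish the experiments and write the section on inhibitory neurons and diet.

Each dry mass reflects knockdown in everything the driver labels. These two stocks label different larval cells, with only partial GABA overlap, and VGAT-Gal4 takes in the insulin-producing cells (IPCs) while Gad1-Gal4 misses them. I could be looking at two separate routes to a light larva. The blots cannot settle it, since IPCs seem able to change size without acting through insulin-like peptides.

I need reporter brains stained for Ilp2 and GABA, on this diet, when growth starts lagging. I will also run the hairpin with Ilp2-Gal4. The decisive cross is VGAT-Gal4 knockdown with and without Ilp2-LexA plus LexAop-Gal80, each against its own controls, in single-sex batches.

Complete recovery would point to IPCs, some recovery to several sites, and none to other cells. I must check reporter loss in undried siblings, because patchy protection would resemble a second site.

The precedent is a single gene, so my transporter may do nothing in IPCs. Either way, my draft will say "Gad1-Gal4-expressing cells" until a GABA-validated intersection justifies more.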